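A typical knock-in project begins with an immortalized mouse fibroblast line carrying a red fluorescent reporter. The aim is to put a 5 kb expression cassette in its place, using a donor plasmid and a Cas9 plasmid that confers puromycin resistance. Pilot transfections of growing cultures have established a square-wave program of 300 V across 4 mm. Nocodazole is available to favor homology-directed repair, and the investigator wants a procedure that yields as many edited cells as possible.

Decide first when the cells will meet the drug. Fibroblasts held overnight in nocodazole tolerate electroporation poorly, and a normally safe program can kill most of them. Pretreatment also adds little knock-in, whereas dosing in the cuvette may raise apparent knock-in about fourfold.

For either route, prepare about two million cells and 20 µg plasmid in 250 µl Opti-MEM. Use ethanol-washed DNA near 2 µg/µl, since clean, concentrated preparations help cells survive large plasmids.

Try cuvette dosing first.

1. Harvest untreated cells and include 7 µl of 2.5 mg/ml nocodazole in the 250 µl total. This gives about 3% DMSO and 70 µg/ml drug, intentionally 100 times the culture dose. Doses of 40 µg/ml or less are unlikely to help.
2. Prepare a matching cuvette with DMSO alone.
3. Apply the usual program, plate in drug-free medium, and change the medium after 15–18 hours.

If you choose pretreatment, lower the voltage.

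1. Add 0.7 µg/ml nocodazole 15 hours before harvest. Both longer and shorter arrests can cost survivors.
2. Begin at 250 V, or 625 V/cm, with two 10 ms square pulses 10 seconds apart.
3. Test arrested cells at 225 V and 300 V as well.
4. Next day, divide each live count by that of an equally seeded, arrested, unpulsed control. Adopt the voltage giving the most live transfected cells.

Enrich transfected cells with puromycin and score editing after about ten days. Confirm both junctions by PCR and sequencing, because deletions can also extinguish fluorescence and resistance can persist without correct insertion.

These settings rest on a single reporter line and are untested for endogenous loci, other cell types and Cas9 ribonucleoproteins. Findings elsewhere are mixed, so let your own voltage series and DMSO control decide before you commit the whole culture.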